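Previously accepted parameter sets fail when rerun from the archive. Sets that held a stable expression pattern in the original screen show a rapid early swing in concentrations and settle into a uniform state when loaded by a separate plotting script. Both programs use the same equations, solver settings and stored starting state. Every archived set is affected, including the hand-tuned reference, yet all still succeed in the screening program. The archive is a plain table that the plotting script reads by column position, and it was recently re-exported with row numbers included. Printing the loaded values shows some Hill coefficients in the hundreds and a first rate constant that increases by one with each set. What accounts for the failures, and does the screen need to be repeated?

The exported row numbers have shifted every parameter by one column. The plotting script reads the row number as the first rate constant, hence its increase by one per set, and the Hill coefficients inherit their neighbours' values. The screen doesn't need repeating, since the sets still work there.

1. Re-export without row numbers (index=False in pandas, row.names=FALSE in R), or drop that column on loading.
2. Compare the loaded reference set with the screening program's values, including the last parameter, and confirm that the trajectories match. If a few sets still fail, check whether the export rounded their values.
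3. Regenerate any plots or analyses made from the archive since the re-export.
4. Read columns by name and add range checks to catch any recurrence.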